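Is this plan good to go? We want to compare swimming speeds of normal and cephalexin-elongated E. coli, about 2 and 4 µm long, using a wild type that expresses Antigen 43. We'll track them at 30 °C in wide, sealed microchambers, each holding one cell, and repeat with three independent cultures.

You're using a drug to change shape, so ask whether anything else it changes could enter the measurement. Cephalexin elongation can make cells with Antigen 43 much more prone to stick to each other, for unknown reasons. In dense suspensions this mixes up length with clumping, which is why such comparisons call for a validated deletion of the adhesin gene, flu.

Autoaggregation needs a partner, however, and each of your cells is sealed in alone. It has no neighbour to stick to during tracking, and you are asking only about individual swimming. Go ahead with the wild type at both lengths, and compare speeds across your three cultures as planned. You don't need a deletion or a settling assay.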